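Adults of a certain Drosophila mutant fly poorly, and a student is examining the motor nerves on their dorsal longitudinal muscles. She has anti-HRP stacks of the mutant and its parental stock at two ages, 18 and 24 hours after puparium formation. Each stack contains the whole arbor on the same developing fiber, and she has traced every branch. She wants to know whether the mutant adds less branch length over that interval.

Start from what produces the signal. Anti-HRP binds neuronal membrane, so traced length is L = S + U, where S is the length bearing intact synapses and U is all the rest. Between two ages, ΔL = ΔS + ΔU.

In an aging adult, deterioration converts S into U, and any new growth can add more U. Thus ΔL can be zero or positive while ΔS is negative. Questions about synaptic maintenance therefore need the fraction of HRP-defined boutons that retain Synapsin and dPak.

These animals, however, are early pupae. Their branches are still extending, mature adult boutons have yet to form, and the quantity sought is ΔL itself. Length is not standing in for synaptic health, so ordinary tracing is the right measurement.

Sum the branch lengths for each animal. For each genotype, calculate growth as mean length at 24 hours minus mean length at 18 hours. Test the difference in growth with a genotype-by-age interaction, using animals as replicates. A smaller gain in the mutant means reduced net outgrowth.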